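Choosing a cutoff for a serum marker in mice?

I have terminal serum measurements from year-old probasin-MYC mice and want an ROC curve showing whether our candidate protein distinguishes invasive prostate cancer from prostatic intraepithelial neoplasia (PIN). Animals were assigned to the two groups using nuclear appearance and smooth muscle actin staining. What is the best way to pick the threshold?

Accepted answer: Regroup your animals using keratin 5 or p63 before choosing any threshold. A definite case needs glands invading stroma or fat plus complete disappearance of basal staining, verified deeper in the block.

Both current criteria can scramble your groups. Noninvasive cribriform lesions commonly have hardly any muscle left despite retaining basal cells, which creates false cases. Meanwhile, the microinvasion they give rise to has milder nuclei than PIN and can hide among your controls. Analyze mice with only apparent microinvasion separately, then build the curve.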